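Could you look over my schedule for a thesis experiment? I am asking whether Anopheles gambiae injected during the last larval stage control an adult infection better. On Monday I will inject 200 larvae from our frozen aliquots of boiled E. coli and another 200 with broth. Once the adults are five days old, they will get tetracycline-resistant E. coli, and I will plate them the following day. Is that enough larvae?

Those boiled aliquots matter more than your numbers. Killed E. coli may protect adults no better than broth, probably because the stimulus must remain through metamorphosis. Give your main group about 34,000 live, tetracycline-sensitive cells each, and expect adult loads to fall by more than half. Tetracycline plates will exclude leftover larval bacteria. Keep your boiled and broth groups, and add untreated larvae and undegradable microspheres. Persistence is not firmly established, but beads succeeding where boiled cells fail would favor it. Finally, plate some unchallenged adults without antibiotic to measure carryover.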